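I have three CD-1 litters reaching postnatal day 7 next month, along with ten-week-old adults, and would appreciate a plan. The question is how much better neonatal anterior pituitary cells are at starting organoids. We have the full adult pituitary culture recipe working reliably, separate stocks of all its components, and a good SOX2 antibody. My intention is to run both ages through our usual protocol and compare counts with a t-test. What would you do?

The most important change is to grow both ages in a reduced medium as well. The full adult recipe suppresses neonatal outgrowth, so on its own it can make a very large age difference almost disappear.

1. Make the reduced medium by adding RSPO1, EGF, SB202190 and cholera toxin to your supplemented serum-free DMEM/F12 at your current doses. Neonatal cells need all four. Omit FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide. IL-6 helps prolonged passaging but is unnecessary here.

2. Prepare at least three independent suspensions per age, using one litter for each neonatal suspension. Share each between reduced and full medium, giving four conditions.

3. Reserve some of every suspension to measure its SOX2-positive fraction.

4. Seed 10,000 cells per Matrigel dome. Keep feeding and counting days identical, and count before passaging.

5. Replace the t-test with a two-way model of age, medium and their interaction, with preparation as a random effect. Compare ages within each medium, treating the reduced one as primary.

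6. Report organoids per seeded cell and organoids ÷ (cells seeded × SOX2-positive fraction). Stem cells are several times more common in pups, so an advantage of a few tens of times per cell becomes roughly tenfold per stem cell.

7. Verify that reducing the medium lifts neonatal counts and preserves adult counts, because losing adult organoids would inflate the ratio. Stain to confirm that organoids contain SOX2 and lack pituitary hormones.

8. If the expected pattern is absent, drop each factor in turn and express yield relative to full medium, watching for gains and losses. Retain factors whose removal hurts, then test them together at both ages, since single omissions can miss redundancy.

The evidence is limited to one laboratory and one neonatal age, so treat those magnitudes as rough and medium-dependent. Your four conditions will show whether they hold for your mice.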